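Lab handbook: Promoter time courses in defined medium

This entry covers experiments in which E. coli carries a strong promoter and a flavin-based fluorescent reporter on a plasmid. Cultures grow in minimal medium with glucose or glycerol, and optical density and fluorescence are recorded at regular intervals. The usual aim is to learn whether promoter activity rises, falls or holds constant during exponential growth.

Fluorescence/OD alone cannot settle this question. Under these conditions, EcFbFP and PpFbFP can make a constant promoter appear to shut down, most noticeably in glycerol. Degradation is one cause, and insufficient flavin mononucleotide is a possible second. Steps 1, 2 and 6 matter most.

1. Choose iLOV, because it tends to report more faithfully in cells. The better flavin loading of purified EcFbFP does not make it a better reporter, and tagging it for degradation is no remedy.

2. Make a YFP or GFP control with an identical promoter, vector and host, so that differences point to the reporter. Grow both aerobically, since the control requires oxygen. Use your experimental carbon source and a range of inducer concentrations, such as 0.01 to 10 mM IPTG.

3. Excite iLOV at 450 nm and read at 495 nm. Calculate c = sample fluorescence/OD − nonexpressing-cell fluorescence/OD. The correction matters because EGFP is roughly eight times brighter than iLOV.

4. Find each culture's linear region of ln(OD) against time, for example OD 0.4 to 0.8. Its slope is the growth rate μ. Compare rates to reveal burden, which can be substantial with PpFbFP. Normal growth does not rule out drift.

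5. Fit ln(c) against time to obtain the slope s. Net fluorescence production per biomass is c(μ + s), which accounts for dilution by growth. An s near zero means steady state, an s near −μ means no net production, and anything steeper requires additional loss.

6. Accept a promoter trend only when the control shares it. Otherwise, run Western blots on equal biomass from three exponential-phase times. Weakening bands suggest degradation or reduced synthesis, while constant bands with fading fluorescence suggest incomplete flavin loading. Change reporters or move to conditions where the profiles agree.

Support for this advice is limited to one strain, very few promoters and about one doubling without long pre-induction, so measure the drift in your own system. EcFbFP can perform well in rich medium. Verify anaerobic iLOV measurements against mRNA.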